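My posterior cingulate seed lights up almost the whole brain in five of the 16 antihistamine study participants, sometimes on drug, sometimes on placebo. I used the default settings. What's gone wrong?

Most likely, those scans contain a large brain-wide fluctuation that your default denoising hasn't removed, so everything correlates with the seed. Its appearance on both drug and placebo argues against a simple drug effect, and it is usually recoverable.

For the quickest diagnosis, view a carpet plot of each affected run alongside its global signal and framewise displacement, with a good run for comparison.

1. Head motion is the first suspect, and shows as abrupt bands aligned with displacement spikes. Regress out the six motion parameters and their derivatives, plus five components each from white matter and CSF. Censor volumes above 0.5 mm displacement, tightening towards 0.2 mm if bands remain.
2. Deep breaths and pauses produce slower bands lasting tens of seconds, often with little movement. Add respiratory volume and heart rate regressors if you recorded them. Otherwise, global signal regression is the most effective remedy.
3. Drowsiness produces large global waves that often grow later in the run, and people doze on placebo too. Check sleepiness ratings or eye video, and try omitting sleepy stretches. Sedation may be part of your antihistamine's effect, so treat that as a sensitivity analysis.
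4. Denoising may have been skipped or may have failed. Check the tissue masks and confirm that you used the cleaned files. For example, fMRIPrep calculates confounds but doesn't regress them out.

I'd rerun all 16 participants with the model in step 1 and a 0.008 to 0.09 Hz filter, applying regression and filtering together so noise isn't reintroduced. Do this with and without global signal regression and report both, since it introduces negative correlations and can remove real drug effects.

View the maps at a common threshold, such as r above 0.3. You should see distinct medial prefrontal and angular regions, with correlations elsewhere centred near zero. If a run still fails, exclude it using criteria applied blind to treatment, such as having under five minutes of clean data.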